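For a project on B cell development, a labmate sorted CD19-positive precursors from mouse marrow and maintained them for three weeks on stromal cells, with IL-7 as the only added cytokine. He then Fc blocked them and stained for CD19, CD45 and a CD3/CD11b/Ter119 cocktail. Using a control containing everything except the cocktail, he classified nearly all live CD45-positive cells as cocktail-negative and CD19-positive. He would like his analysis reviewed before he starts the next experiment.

The analysis can stand. The concern with lineage gates in older marrow cultures comes from mast cells, which accumulate over several weeks in IL-3. Because they retain antibodies regardless of specificity, they look weakly positive against a control that omits those antibodies. Heparin treatment and a gate based on matched isotypes within the full panel are the remedy in that setting.

Although his culture is old enough to bring this to mind, he started with committed B cell precursors and expanded them in IL-7. That system produces B lineage cells, as his CD19 staining confirms. It does not supply the mast cell population responsible for the misleading signal. His control accounts for autofluorescence and spillover, and he has already dealt with Fc receptors and dead cells in the normal way.

He should keep the boundary at the upper limit of that control and report the cocktail-negative, CD19-positive cells as a percentage of live CD45-positive singlets, which excludes the stroma. He can proceed to the next experiment with the same staining protocol.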